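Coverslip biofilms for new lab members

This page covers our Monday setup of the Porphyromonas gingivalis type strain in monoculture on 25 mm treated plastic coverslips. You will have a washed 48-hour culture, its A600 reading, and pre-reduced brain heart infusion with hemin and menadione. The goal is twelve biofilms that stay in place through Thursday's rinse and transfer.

1. Seed at A600 0.01, because a heavy start can reduce or abolish the biofilm. For 36 mL, the stock volume in milliliters is 0.36 divided by its A600.
2. Incubate anaerobically without shaking for 72 hours, renewing three-quarters of the medium daily. Add no extra cells, since this density withstands feeding.
3. Rinse gently once in PBS and stain a spare against a blank, because cloudiness does not demonstrate attachment.
4. If cloudy wells leave bare coverslips, test 0.003 before anything higher. Keep 0.01 alongside, because the trend is only informally documented.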